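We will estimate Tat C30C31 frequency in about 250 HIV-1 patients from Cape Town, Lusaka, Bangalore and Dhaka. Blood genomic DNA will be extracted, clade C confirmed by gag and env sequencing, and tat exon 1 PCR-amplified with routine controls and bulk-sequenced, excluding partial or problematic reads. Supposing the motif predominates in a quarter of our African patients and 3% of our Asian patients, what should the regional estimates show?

Let's follow the sample from blood to sequence and ask what could change the call at codons 30 and 31. Anticoagulant or extraction residues can inhibit PCR, but that costs us samples regardless of motif. Polymerase errors are scattered and rarely dominate a bulk trace.

Tubes and pipettes could carry amplicon between patients, which matters because proviral DNA is scarce. To erase or create this contrast, though, carryover would have to replace dozens of sequences. That is unlikely with clean negative controls, and it would show up as near-identical tat sequences from unrelated patients.

What about discarding problematic reads? We could lose patients with mixed viral populations, but those exclusions would have to be common and strongly tied to the motif to move the estimates much. A single-base cysteine-to-serine change gives no reason for poorer amplification or sequencing. Bulk reads also miss minor variants, but we are asking which form predominates.

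So we should recover about 25% in the African patients and about 3% in the Asian patients. With roughly 125 per region, that means about 31 and 4 people, with rough 95% intervals of 18–33% and 1–8%. The regional difference should be clear, although the roughly eightfold ratio will be imprecise.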